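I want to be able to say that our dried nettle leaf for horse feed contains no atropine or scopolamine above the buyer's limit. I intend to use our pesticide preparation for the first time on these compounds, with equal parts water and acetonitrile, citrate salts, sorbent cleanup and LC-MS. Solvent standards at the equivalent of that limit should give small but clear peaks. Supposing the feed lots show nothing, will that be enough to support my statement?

A quick "below the limit" would confuse seeing a solvent standard with seeing the same amount after extraction from nettle. I have a particular reason to care about that difference. Tropane spikes in dried herbal tea give less signal with this half-water citrate extraction than with plain acetonitrile. Whether nettle shares the problem is something I have to check.

So I need blank leaf prepared wet and dry, with identical acetonitrile volumes, salts and shaking. For each, I'll spike at the buyer's limit, either before extraction or into the final vial, and read raw areas. A poorer before-to-after ratio in the wet preparation would mean extra loss along the way. Weaker vial spikes would mean extra suppression.

Even strong spike peaks won't tell me whether I can get alkaloid out of a stray weed fragment. That calls for a naturally contaminated lot, extracted both ways.

I'll begin without water, add it only if those results justify it, and clear lots once the chosen preparation measures reliably at the limit.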